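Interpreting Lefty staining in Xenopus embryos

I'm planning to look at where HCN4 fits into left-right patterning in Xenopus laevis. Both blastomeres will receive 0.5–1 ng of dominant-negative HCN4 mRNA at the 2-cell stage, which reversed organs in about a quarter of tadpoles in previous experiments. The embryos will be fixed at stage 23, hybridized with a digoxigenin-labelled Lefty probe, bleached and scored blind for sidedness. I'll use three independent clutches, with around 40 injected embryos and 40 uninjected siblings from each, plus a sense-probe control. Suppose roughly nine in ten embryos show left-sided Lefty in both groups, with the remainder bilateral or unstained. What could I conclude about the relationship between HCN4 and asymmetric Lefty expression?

My first question is whether this experiment could see a Lefty defect if there were one. If misplaced Lefty caused the organ reversals in a quarter of embryos, I'd expect left-sided staining to fall from about 90% to roughly 65–70%. With around 120 embryos per group, that would be clear. Stage 23 is also suitable, and the sibling pattern would show that the probe reports sidedness properly.

Could these particular injections simply have failed? Organ situs can't be scored in the fixed embryos, so I'm relying on earlier penetrance. It would have to fall to perhaps 10% or less for an accompanying Lefty defect to hide. With an established dose and three clutches, that seems unlikely, although raising some injected siblings to stage 45 would confirm it cheaply.

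I also wonder about changes in the amount or duration of expression, which a single chromogenic stain could miss. That limits the claim to sidedness at this stage, but it wouldn't conceal right-sided or bilateral expression in a quarter of the embryos.

So I'd conclude that dominant-negative HCN4, at a dose that disturbs organ situs, leaves left-sided Lefty expression largely intact. Most embryos destined for reversed organs must then have had Lefty on the correct side. That suggests HCN4 affects laterality downstream of, or in parallel with, asymmetric Lefty expression. It wouldn't distinguish those two possibilities or exclude a role for residual HCN4 activity in Lefty induction. I'd next examine Nodal and Pitx2 to see whether the rest of that cascade is also spared.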